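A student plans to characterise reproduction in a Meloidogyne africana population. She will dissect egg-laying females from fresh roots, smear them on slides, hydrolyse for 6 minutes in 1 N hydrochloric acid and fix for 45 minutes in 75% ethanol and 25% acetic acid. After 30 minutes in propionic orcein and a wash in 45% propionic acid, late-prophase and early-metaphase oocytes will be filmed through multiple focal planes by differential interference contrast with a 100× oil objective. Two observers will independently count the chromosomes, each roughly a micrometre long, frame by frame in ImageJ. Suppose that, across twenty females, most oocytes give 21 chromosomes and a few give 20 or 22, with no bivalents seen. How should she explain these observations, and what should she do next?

What I'm really counting is separable, orcein-stained bodies, so I first wonder whether micrometre-long chromosomes could merge or be missed. Overlap can remove one, and separated chromatids or a stain particle can add one. But these objects are resolvable with a 100× oil objective, and filming through focus helps separate neighbours. Serious merging should produce widely scattered counts that vary with the spread. A sharp mode of 21 across twenty females, with occasional errors of one either way, looks like ordinary counting uncertainty.

Could the bodies be unrecognised bivalents? If these oocytes underwent ordinary meiosis, I'd expect paired homologues, with four-part structures or chiasmata, at precisely the stages she is examining. Small size might hide that in some cells, but is unlikely to do so in all the good preparations. Twenty-one unpaired chromosomes is the simpler reading, and an odd somatic number fits a lineage that no longer needs regular pairing.

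She should report a chromosome number of 21, with reproduction most likely by mitotic parthenogenesis. The counts of 20 and 22 are probably counting errors and don't justify claiming aneuploid lineages, nor does 21 alone establish triploidy. Next, she should examine later oocytes for a single, non-reductional maturation division, with about 21 chromosomes going to each pole, and check the spermathecae for sperm and the eggs for nuclear fusion. Raising females from single juveniles on separate plants would confirm reproduction without mating. Occasional males would not overturn the interpretation, since parthenogenetic root-knot nematodes can produce them.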